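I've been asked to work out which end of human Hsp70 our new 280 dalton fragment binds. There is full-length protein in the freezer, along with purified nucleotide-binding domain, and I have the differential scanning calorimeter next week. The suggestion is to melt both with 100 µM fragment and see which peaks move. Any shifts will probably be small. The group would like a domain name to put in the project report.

The tempting outcome would be a degree or two on full-length and nothing on the short construct. I'd want to write down "substrate-binding region." Yet CHAPS, a detergent, gives Hsp70 that very signature at 100 µM. The signature alone can't justify the entry, however reproducible it is.

So I need CHAPS alongside the fragment, at the same concentration, on both proteins. Different labs get different answers here, which means I should measure its shift rather than borrow a number. Adding vehicle and ADP, my known ligand, makes four conditions. With two constructs in triplicate, that's 24 scans. I'll use 7.5 µM protein, 100 µM additive and one batch of buffer at 1% DMSO. Each shift is the treated melting temperature minus the vehicle value for the same construct.

If detergent and fragment behave alike, I still don't know the site. I wouldn't drop the fragment for that, since a real but weak interaction could look this way. If the detergent is flat or goes in the other direction, I have a candidate region.

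I need a saturation experiment on both branches, so I'll book the surface plasmon resonance instrument now. I'll immobilize each construct, use ADP as the positive control, and run the fragment at 200, 100, 50 µM and on down, starting lower if it won't dissolve.

What plateau would be believable? The one-site maximum is the immobilized response times the ratio of molecular weights. For 5,000 response units of full-length protein, that is 5,000 × 280/70,000, or 20 units. I'll recalculate for the short construct. A signal well beyond the maximum isn't simple one-site binding, and a curve that never bends leaves me unable to separate weak from nonspecific.

If I get a plausible plateau that depends on one region, that region goes in the report. If I don't, I'll write "site unresolved" and request structural work.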